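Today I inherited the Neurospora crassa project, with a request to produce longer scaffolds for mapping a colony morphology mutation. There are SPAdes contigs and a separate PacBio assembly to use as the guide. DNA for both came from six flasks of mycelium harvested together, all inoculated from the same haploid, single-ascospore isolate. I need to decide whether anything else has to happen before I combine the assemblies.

A guide can pass allelic copies into scaffolds only if it contains more than one haplotype. That happens with heterozygous diploids exported with both alleles, and mixing individuals probably makes it worse. There I would first reduce the guide to one verified pseudo-haplotype.

These six flasks, though, all grew the same haploid isolate. Combining them added biomass without adding alleles, so there is nothing to separate or purge. I will scaffold with the PacBio assembly as it stands, do my normal completeness and join checks, and move on to mapping the mutation.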